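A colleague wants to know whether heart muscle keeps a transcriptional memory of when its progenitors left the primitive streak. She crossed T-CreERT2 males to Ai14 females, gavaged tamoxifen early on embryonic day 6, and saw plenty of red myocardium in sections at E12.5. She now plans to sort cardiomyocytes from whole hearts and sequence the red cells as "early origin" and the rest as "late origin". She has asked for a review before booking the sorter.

The sort should wait, because the red fraction may be enriched for late cells. Tamoxifen given by gavage acts for at least a day, whereas ventricular progenitors leave the streak only hours before atrial and outflow progenitors. T, and hence CreERT2, is weaker in the first group. An early dose can therefore label late derivatives about three times more completely, leaving most ventricular cells in her "late" tube. She could end up with chamber differences reported as a memory, with the direction reversed.

She should establish the cohorts as follows.

1. Stain mid-streak to early-bud embryos together for the oestrogen receptor domain, image them identically and quantify nuclear intensity. A rise predicts a late bias, although the link to efficiency is correlative.
2. Find when activity starts using nuclear Cre and PCR for the recombined allele. Dose before T comes on to obtain a lower bound on persistence. That dose is only a control, since it gives sparse label and is not known to spare late mesoderm.
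3. Mate for two hours, call that E0, and stage parallel litters by morphology.
4. Give successive litters about 0.08 mg/g at progressively later times, including E7 plus 7 hours and E7 plus 11 hours.
5. At E12.5, divide red myocardial area by total myocardial area for each chamber, and compare within hearts. Regions that lose label first came from progenitors that left first. This is the evidence on which to call a sample early or late.
6. For a directly marked early sample, induce Foxa2-CreERT2 at E6 plus 21 hours, confirm that the atria are spared, and dissect away the outflow tract. Budget for about a tenth of the ventricle being red and for some blank hearts.

Unlabelled cells cannot be called late with either driver. Even with correctly assigned samples, she will still need to distinguish any memory of timing from ordinary chamber identity.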